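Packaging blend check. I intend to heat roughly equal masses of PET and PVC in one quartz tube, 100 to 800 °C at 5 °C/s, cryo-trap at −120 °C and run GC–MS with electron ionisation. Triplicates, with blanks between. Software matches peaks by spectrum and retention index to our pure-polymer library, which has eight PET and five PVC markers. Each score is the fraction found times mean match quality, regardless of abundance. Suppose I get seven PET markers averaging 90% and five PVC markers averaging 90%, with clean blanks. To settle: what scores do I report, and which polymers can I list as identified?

Report 78.75%, or about 79%, for PET and 90% for PVC, and list both polymers as identified.

For PET, seven of eight markers gives a fraction of 0.875, and 0.875 × 90% = 78.75%. For PVC, all five markers are present, so 1 × 90% = 90%. These scores describe agreement with the library. They are neither probabilities nor mass fractions, so the higher PVC score does not mean that the blend contains more PVC.

The one chemical question is whether hydrogen chloride from PVC changes the PET products too much for a pure-polymer library to work. PVC releases it from roughly 250 to 350 °C, and it can attack PET ester links, diverting some material into chloroethyl esters of benzoic and terephthalic acids. To defeat identification, though, that reaction would have to remove much of the marker set or spoil the spectral matches. Here, twelve of the thirteen markers are found with good spectra and matching retention indices. Because the score ignores abundance, a marker that shrinks but still matches counts just as much. The reaction might explain the one missing PET marker, but seven remain to support the assignment.

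Clean blanks between runs make carryover an unlikely source of the matches. The entry for the report should read: "PET identified, 7/8 markers, score 79%; PVC identified, 5/5 markers, score 90%."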